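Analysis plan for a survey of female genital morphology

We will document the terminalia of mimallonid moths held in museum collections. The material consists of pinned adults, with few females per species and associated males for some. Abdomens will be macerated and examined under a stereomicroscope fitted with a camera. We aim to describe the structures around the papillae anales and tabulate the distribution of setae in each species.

Every female will be inspected and photographed with her terminalia still retracted, ahead of any brushing or rinsing out. Pouches there can contain unattached setae, apparently acquired from males, and extending first could discharge most of them unrecorded.

We will then draw the segments out gradually, retain released material by side, and duplicate the original dorsal and ventral views. Recovered setae will be compared with the male's easily shed setae and the female's own. Fullness will be tabulated from the initial images. Because the frequency of loss is unknown, each specimen's two image sets will be compared.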